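Dear student,

Recovering intact cores from mouse leukemia virus particles is meant to show that a reaction mix suits the copying of their RNA into DNA. Yet GTP or UTP can preserve cores without supporting full synthesis, whereas ATP or CTP restores it. Nobody knows why.

Similarly, diagnostic laboratories often judge respiratory complex IV by a single component on a blot. When mitochondrial ribosomes are defective, that component can persist, perhaps because it turns over slowly, although the enzyme works badly. The mechanisms need not match: in each case, something being present is mistaken for something being done.

Now to your plan.

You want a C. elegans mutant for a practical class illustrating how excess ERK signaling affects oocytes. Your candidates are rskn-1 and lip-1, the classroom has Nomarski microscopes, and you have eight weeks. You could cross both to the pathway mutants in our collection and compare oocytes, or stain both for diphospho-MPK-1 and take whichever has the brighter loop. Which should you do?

Staining would again let presence speak for performance. Phosphorylated kinase corresponds to the core or the band, and oocyte growth to the enzyme's work. Here the error can even reverse your lesson. Loss of rskn-1 brightens the loop but leaves oocytes normal, suppresses activated Ras and enhances weak mpk-1.

Choose the crosses, because extra loop signal doesn't demonstrate extra output. Compare all genotypes at 20 and 25 °C, looking for enhancement of activated let-60 and suppression of weak mpk-1. If you also stain, examine early pachytene, where precocious activation is linked to Ras-driven small oocytes. Reports on lip-1 conflict over the direction of its effect, so check that region and the oocytes in our own stock before teaching with it.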